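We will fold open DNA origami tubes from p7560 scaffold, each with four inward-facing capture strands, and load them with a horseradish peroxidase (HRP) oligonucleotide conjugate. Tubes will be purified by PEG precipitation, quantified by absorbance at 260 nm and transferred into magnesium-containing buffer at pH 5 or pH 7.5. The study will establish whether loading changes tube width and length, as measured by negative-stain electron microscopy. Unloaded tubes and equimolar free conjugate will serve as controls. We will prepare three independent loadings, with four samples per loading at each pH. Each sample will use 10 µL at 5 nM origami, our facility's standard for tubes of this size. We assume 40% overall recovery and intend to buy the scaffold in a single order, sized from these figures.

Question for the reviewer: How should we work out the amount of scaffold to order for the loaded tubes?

Each tube contains one scaffold molecule, so the order follows from the number of tubes needed, provided that 5 nM suits the loaded ones. That standard could mislead if loading changed how readily tubes stick to the grid. Here the capture strands face inward, so the carbon should meet essentially the same DNA surface, and four HRP molecules add only about 4% to the mass. Adsorption may vary somewhat between pH 5 and pH 7.5, but the DNA remains strongly charged and magnesium is present in both. A modest change in particle density would only alter how many fields must be imaged to measure width and length.

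The conjugate also absorbs at 260 nm, which could make loaded tubes seem more concentrated than they are. However, four short oligonucleotides and their enzymes contribute only around 1% against some 15,000 nucleotides of origami, and PEG precipitation should remove most unbound material. Losses during loading and buffer transfer belong within the stated overall recovery. Although 40% is an assumption, it is a reasonable one for this procedure, and I see no grounds for a separate multiplier for loaded tubes.

Three loadings with four samples at each of two pH values give 24 samples. Each contains 10 µL at 5 nM, or 50 fmol, making 1.2 pmol in total. Dividing by 0.40 gives 3.0 pmol of starting scaffold. Single-stranded p7560 has a mass of about 2.3 MDa, so this is about 7 µg, or 30 µL of a 100 nM stock. I have counted all 24 samples as loaded tubes. An equal set of unloaded controls would need another 3.0 pmol, while the free conjugate needs none.

I am confident that sizing the order from these figures is sound. Allow 3 pmol for the loaded tubes, or 6 pmol with matching unloaded controls, and buy the smallest pack that covers the total.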